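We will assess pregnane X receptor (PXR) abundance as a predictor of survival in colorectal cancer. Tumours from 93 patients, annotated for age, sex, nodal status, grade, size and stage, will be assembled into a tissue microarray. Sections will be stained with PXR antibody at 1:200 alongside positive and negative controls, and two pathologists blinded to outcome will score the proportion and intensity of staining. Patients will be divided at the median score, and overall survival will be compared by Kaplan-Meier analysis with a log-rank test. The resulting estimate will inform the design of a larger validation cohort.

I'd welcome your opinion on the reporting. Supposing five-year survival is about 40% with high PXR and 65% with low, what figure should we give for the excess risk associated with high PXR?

Report a hazard ratio of about 2.1 for high versus low PXR, labelled as unadjusted and given with its confidence interval. Take the final figure from a Cox model fitted to the individual survival times.

Under proportional hazards, the ratio is ln(0.40)/ln(0.65), or about 2.1. Five-year mortality is 60% versus 35%, so you can also report an absolute excess of 25 percentage points and a relative risk of about 1.7.

A cut-point chosen to maximise separation would inflate the estimate, but yours is fixed at the median and scoring is blinded, so no correction for that is needed. Precision is limited, however. Roughly 44 deaths would give a 95% interval of approximately 1.2 to 3.9, so size the validation cohort to detect a more modest ratio, such as 1.5.

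The unadjusted figure describes how well PXR separates these patients by survival. To show what it adds to routine assessment, give a second estimate adjusted for stage and age, which that number of deaths can support.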